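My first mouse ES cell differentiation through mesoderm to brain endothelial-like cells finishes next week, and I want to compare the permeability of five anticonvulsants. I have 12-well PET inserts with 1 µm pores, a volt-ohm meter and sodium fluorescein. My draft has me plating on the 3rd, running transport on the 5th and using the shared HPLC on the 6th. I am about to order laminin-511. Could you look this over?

Run transport on the 10th or 11th and rebook the HPLC to follow. Your dates fit human iPSC cells, whereas yours will still be leaky then, inflating permeability and compressing the differences between drugs. Order collagen IV and fibronectin instead, as laminin-511 makes a barrier only about half as resistant.

Coat at 80 and 20 µg/mL respectively, then plate 1 × 10⁶ strained cells/cm². Give fresh medium with 10 µM retinoic acid each day. Multiply blank-corrected resistance by area to follow TEER. Expect under 200 Ω·cm² three days in, climbing to around 350–400 after a week. Dose when it levels off, five to ten days after plating, using inserts that reach 300.

Find Papp from (dQ/dt)/(A × C₀), meaning accumulation rate over area times donor concentration, and apply 1/Pe = 1/Papp − 1/Pblank. The cutoff was chosen for antibodies, so check that fluorescein Pe is near 2 × 10⁻⁵ cm/min and include a drug-sized, non-transported control. These expectations reflect just one line, so verify your own time course, and confirm the ranking in animals.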